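A nanoparticle chemist would naturally assume that excess streptavidin fills every biotin on a particle. Yet when a few biotins sit on tethers no longer than the dense surrounding polymer, most can stay empty, probably because they are buried.

Immunologists meet something similar with Siglec-1, a receptor that grips sugars on its own cell. One tightly binding antibody undercounts it until those sugars are removed. Both probes miss a target that is present.

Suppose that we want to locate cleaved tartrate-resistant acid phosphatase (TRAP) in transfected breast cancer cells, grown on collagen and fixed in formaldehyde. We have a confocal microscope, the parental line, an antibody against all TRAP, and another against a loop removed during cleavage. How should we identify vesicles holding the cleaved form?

With these reagents, the product can be recognised only by a failure to bind, and a covered site fails just as a missing one does. Like the biotin or the receptor, the loop may be out of reach, here through folding or a partner. Precursor would then be counted as cleaved.

Indeed, vesicles that stain for total TRAP but not the loop occur in cells with no detectable cleaved protein. We have no tether to lengthen or known sugar to remove, so we need control cells. Confirm on a reducing blot that the parental line contains precursor but no detectable cleaved TRAP, then stain and image both lines identically. If only cleaving cells show the mismatch, confirm by blotting isolated vesicles. If both do, leave the form unassigned.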